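Genome assembly is supposed to turn sequencing reads into a complete inventory of genes. But assemble a bacterium from short unpaired reads, and many transfer RNA genes disappear, because they lie in repeats longer than a read. Sequencing more deeply loses the same genes. You need reads that span the repeats.

So an inventory can be entirely repeatable and still omit whatever its method cannot recover.

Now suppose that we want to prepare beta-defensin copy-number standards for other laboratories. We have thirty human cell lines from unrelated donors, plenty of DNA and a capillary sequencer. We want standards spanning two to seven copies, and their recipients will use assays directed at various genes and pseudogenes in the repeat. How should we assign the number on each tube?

We are making an inventory too, so ask what our method could leave out. You might choose one paralog ratio test and replicate it twenty times. Those replicates are our deeper sequencing. The obstacle this time is a primer-site variant, especially likely in a pseudogene, which can silence one copy in all twenty. We would label a four as a three, and laboratories that detect all four would calibrate their results downward.

Remember that one primer pair tells you how many copies amplify. On that evidence the tube can only say "3 detected, 4 not excluded". To assign a firm value, use multiplex ligation-dependent probe amplification, or about three ratio tests with non-overlapping primer sites and different reference loci. Favour functional genes, test even the best-clustered lines, and release those whose markers agree.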